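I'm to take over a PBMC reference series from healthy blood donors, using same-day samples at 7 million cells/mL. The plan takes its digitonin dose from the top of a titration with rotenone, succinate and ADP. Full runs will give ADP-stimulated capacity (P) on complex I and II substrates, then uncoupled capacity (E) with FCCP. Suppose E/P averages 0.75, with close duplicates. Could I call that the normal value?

I notice that the dose gets approved in one test and used in another. Anything it does to a step found only in the second test will escape notice. Duplicates won't help, because both will carry the same bias.

For me, that step is the FCCP titration. A ratio of 0.75 would say that the chain can manage only three quarters of what it was doing minutes earlier. That cannot be its true capacity, and healthy PBMCs should give about 1. I would be building an underestimate of E into the reference range.

PBMCs are known to behave this way, though the mechanism hasn't been worked out. Their digitonin curve with succinate and ADP is biphasic, and its top is already too much detergent for the full protocol.

So I'll exclude FCCP overshoot, keep oligomycin out, and use the curve only to bracket lower doses. Separate chambers will get 2, 3, 4, 5 or 6 µg/million cells with pyruvate and malate. After 15 minutes I'll add ADP, glutamate and succinate, then titrate FCCP. I expect P to lag if the dose is too low, and E, followed by both rates, to sink if it is too high. I'll use the dose that keeps both high and closest to equal.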